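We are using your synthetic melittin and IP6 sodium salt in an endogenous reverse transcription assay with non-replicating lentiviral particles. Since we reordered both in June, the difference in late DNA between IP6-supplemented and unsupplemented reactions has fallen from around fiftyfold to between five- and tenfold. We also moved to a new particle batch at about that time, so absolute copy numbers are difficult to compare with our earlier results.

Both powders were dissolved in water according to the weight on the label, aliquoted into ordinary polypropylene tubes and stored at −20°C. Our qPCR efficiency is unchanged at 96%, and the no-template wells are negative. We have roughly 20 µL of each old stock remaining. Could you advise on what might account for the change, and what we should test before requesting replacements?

My first suspect is the new particle batch, since carried-over plasmid can raise the unsupplemented signal and compress the ratio. Your no-template wells would not detect this.

1. Test the particles with no-dNTP and RT inhibitor controls. If either approaches the unsupplemented signal, treat the particles with DNase before permeabilization, or digest the extracted DNA with DpnI if your amplicon spans a site.
2. The effective melittin dose may have changed, because powder weight includes counterions and water, the peptide sticks to plastic, and particle batches differ in lipid content. Too little can still support DNA synthesis while weakening IP6 dependence, possibly because residual membrane protects the core. Compare stocks by A280 (extinction coefficient about 5,500 per molar per cm) and use low-binding tubes. The threshold is uncertain, so titrate with and without IP6 (1 to 20 µg/mL at 50 nM CA), choosing a dose where the ratio plateaus and the supplemented yield stays strong.
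3. The IP6 may differ in sodium and water content. Recalculate molarity from the lot certificate, check the final reaction pH, and try half to four times your usual concentration.

Before titrating, run all four combinations of old and new melittin and IP6 on the current particles, with matching IP6-free reactions and the controls above. Use small volumes to conserve the old stocks, and compare each arm's copy numbers as well as the ratio.

If one old reagent restores the response and adjusting the new one's dose does not, request a replacement with those data and both lot numbers. If both old stocks together also give five- to tenfold and more melittin does not help, try a fresh particle preparation, matched by p24.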